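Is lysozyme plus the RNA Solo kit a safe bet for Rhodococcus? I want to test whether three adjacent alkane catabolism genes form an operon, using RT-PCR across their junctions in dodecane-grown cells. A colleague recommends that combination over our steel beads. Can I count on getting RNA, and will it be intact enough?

Yes, you can expect RNA. That combination nearly always produces visible 23S and 16S bands from Rhodococcus, including alkane cultures, while steel beads rarely do. Suspend about 10 mg of wet pellet in 100 µL of 40 mg/mL lysozyme, hold at 37 °C for an hour, then follow the kit.

Intactness is less certain. A 23S:16S ratio under 1 hints at degradation, which could hide a junction. DNA can fake one, so include DNase treatment and minus-RT reactions. Take your colleague's advice, and map the junctions using preps with ratios near 1.5.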